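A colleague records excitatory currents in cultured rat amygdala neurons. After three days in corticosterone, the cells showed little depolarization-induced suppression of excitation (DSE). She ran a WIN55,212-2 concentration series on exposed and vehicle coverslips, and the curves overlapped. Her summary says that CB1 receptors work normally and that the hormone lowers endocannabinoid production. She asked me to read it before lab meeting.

Most people would reach for WIN first, but it cannot clear the receptor. It probably needs so few working receptors that even its EC50 can hold steady while endocannabinoid signaling nearly disappears.

She should add two curves in exposed and vehicle sister cultures. One is 2-AG, at roughly 0.1–10 µM, which bypasses synthesis. The other is THC, at roughly 0.01–1 µM, which as a partial agonist needs most of the receptors. Stimulation should stay at 0.1 Hz, since faster rates weaken partial agonists. She can then calculate inhibition as 100 × (1 − drug amplitude/baseline amplitude), fit logistic curves, and compare EC50s and maxima.

If both drugs act more weakly, CB1 function is impaired despite the WIN result. A 2-AG deficit should be retested at a submaximal concentration in 1 µM JZL184, where persistence argues against faster breakdown. Her production hypothesis gains support only if all three agonists act normally.

Evidence for this dissociation is limited and labs disagree, so she should check it in her own neurons. For now, her summary should call the site unresolved.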